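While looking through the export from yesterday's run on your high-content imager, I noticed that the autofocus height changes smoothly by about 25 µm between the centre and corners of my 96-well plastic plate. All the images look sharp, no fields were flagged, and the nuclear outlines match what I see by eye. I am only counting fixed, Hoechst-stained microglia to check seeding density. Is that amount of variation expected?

Yes, 25 µm from centre to corners is well within the normal range for a plastic 96-well plate. The bottoms bow slightly during manufacture, and a smooth change in focus height shows that the autofocus is following that shape. With sharp images, no flagged fields and accurate nuclear outlines, you can use the counts as they are and keep the same settings.

To get seeding density, divide the mean nuclei count per field by the field area in cm². For cells per well, multiply that by the growth area, about 0.32 cm² for a standard 96-well plate. Use fields from both the middle and the periphery of each well if you have them, since cells often settle unevenly. The result may be somewhat below the number you plated, because some cells fail to attach or are lost in the washes.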